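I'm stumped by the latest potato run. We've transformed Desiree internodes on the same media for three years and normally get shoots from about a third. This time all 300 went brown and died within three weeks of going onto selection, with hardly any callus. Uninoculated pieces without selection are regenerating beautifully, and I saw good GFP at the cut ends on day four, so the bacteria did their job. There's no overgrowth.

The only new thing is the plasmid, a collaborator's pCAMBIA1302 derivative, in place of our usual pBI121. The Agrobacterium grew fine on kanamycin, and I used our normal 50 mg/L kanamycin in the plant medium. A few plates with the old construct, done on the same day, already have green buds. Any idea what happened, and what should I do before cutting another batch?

You almost certainly selected with the wrong antibiotic. In pCAMBIA1302, kanamycin resistance is on the backbone, for bacteria, while the T-DNA carries hygromycin resistance. Your pBI121 gives plants nptII, which is why those plates are budding while the new ones died despite showing GFP. Ask your collaborator for the map to confirm that the derivative kept the original marker.

For the next batch, keep kanamycin for growing the Agrobacterium and use hygromycin B in the plant medium, alongside your usual antibiotic for clearing the bacteria. Expect to need about 10 to 20 mg/L. It is harsher than kanamycin, so first put about 20 uninoculated internodes on each of 0, 5, 10, 15 and 20 mg/L, and choose the lowest dose that stops callus and buds over three to four weeks. If you can't wait, split an inoculated batch across 5, 10 and 15 mg/L with uninoculated controls, allowing three to five days of recovery before selection. Root the shoots on hygromycin to weed out escapes.

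The brown explants won't recover, though any with living, fluorescent callus are worth moving off kanamycin today. If you need to stay with kanamycin, move the cassette into pCAMBIA2300.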